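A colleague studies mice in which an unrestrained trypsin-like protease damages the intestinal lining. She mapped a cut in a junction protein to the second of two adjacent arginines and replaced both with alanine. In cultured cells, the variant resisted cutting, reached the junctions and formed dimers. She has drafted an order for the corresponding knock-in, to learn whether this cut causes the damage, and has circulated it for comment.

I would revise the order. Removing the neighboring arginine may add little resistance, and it risks an animal nearly as sick as one lacking the protein. Its gut would then leak whether or not her hypothesis was right. Her cell results cannot exclude this, because a badly defective variant can pass all those tests.

1. Replace only the mapped P1 arginine, immediately before the cut, with glutamine. This removes the charge while preserving similar bulk.

2. Repeat the cell assays, using them only to discard failures.

3. Blot intestine with the protease unrestrained, since culture can conceal residual cutting. With r as cleaved divided by intact protein on one blot, suppression is (r_disease − r_knockin) / (r_disease − r_healthy). The knock-in sample must come from the disease background. Consider further substitutions only if substantial cutting remains or several sites are demonstrably used.

4. Compare otherwise normal homozygotes with wild-type, substrate-null and protease-null mice for survival, histology and tracer permeability. This is the decisive check. Resemblance to the substrate null disqualifies the allele, whereas resemblance to the protease null suggests that some cleavage is normally required.

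5. Score rescue at an age when the disease is evident but the allele alone has caused no damage.

6. If rescue fails, delete the protease in the knock-in disease mice. Recovery without a further fall in cleavage points to another action of the enzyme. Measure substrate abundance too, since protein can be lost without being cut.

Support for this design comes from one protein, and it does not separate the number of substitutions from the choice of amino acid. Her single mutant could still be partly defective, which step 4 is there to reveal.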